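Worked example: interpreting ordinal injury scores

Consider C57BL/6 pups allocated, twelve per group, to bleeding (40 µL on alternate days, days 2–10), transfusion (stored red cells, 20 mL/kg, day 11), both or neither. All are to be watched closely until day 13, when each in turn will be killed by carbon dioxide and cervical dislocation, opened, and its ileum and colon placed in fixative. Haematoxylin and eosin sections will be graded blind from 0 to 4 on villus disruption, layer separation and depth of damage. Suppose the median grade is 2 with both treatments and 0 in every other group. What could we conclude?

The grade responds to tissue architecture, so anything that breaks villi or parts the layers can raise it, whether or not it happened in life. Autolysis is the obvious candidate, because neonatal gut deteriorates quickly after death. Here, though, each pup is killed, opened and sampled in turn, so the delay is probably a few minutes and similar for everyone. To explain your result, it would have to produce about grade 2 damage in half or more of one group while leaving most pups in the other three untouched. If the treatments did nothing and autolysis mattered, you would see raised grades throughout. The three medians of zero show that killing and fixation contribute little.

Tearing during dissection or sectioning can also mimic layer separation, and anaemic bowel might be more fragile. However, the bled-only pups share both the bleeding and the handling, and they typically score zero. Likewise, the transfused-only group shows that the stored cells and their volume do not usually cause visible damage by themselves.

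What the scale can hide is harm too slight to alter the architecture. A median of zero is compatible with such changes, and with a few injured pups, so it does not establish that either treatment is harmless. The steps between grades also need not be equal, so grade 2 is not twice grade 1 or half of maximal injury.

You could conclude that stored red cell transfusion after repeated bleeding causes intestinal injury by day 13, whereas neither treatment alone produces visible injury in the typical pup. That supports the idea that anaemia makes the gut vulnerable to transfusion, although it does not identify the mechanism or put a numerical size on synergy. Report the medians of 2 and 0 with the number of pups at each grade.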